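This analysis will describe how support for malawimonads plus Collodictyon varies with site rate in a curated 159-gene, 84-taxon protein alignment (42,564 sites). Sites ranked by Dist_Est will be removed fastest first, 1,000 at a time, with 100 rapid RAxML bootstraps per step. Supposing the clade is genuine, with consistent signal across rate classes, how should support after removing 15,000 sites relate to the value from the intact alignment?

Let's put the numbers up first. We begin with 42,564 sites and remove 15,000, leaving 27,564, or about 65 percent. What matters is how much evidence for this particular branch stays in that remainder.

We might worry that stripping variable sites erases deep signal generally, so that any ancient grouping loses support. The fastest third does hold a disproportionate share of the substitutions, and some of what remains will be constant or nearly so. But the fastest sites are also those most overwritten at this depth. Moderately slow sites preserve ancient changes better, and we keep many thousands of them. For support to collapse, the branch would have to depend mainly on the discarded sites, which contradicts our supposition of consistent signal across rate classes. General information loss should become serious further along the series, when mostly near-invariant columns remain.

We can size the effect roughly. If evidence were spread evenly, its signal-to-noise ratio would scale with the square root of the site count, leaving about 80 percent of the original. Even keeping only half the useful sites leaves about 70 percent. That barely moves a decisively supported branch, though a marginal one could slip somewhat. With 100 bootstraps, we also expect sampling wobble of roughly three to five points at support values of 70 to 90, so small steps up or down mean little.

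We should therefore expect support after removing 15,000 sites to be about the same as in the intact alignment, staying high if it began high, with at most a modest dip. It need not rise, since we have supposed no conflicting fast-site signal to remove. Tracking an established deep clade, such as Opisthokonta, from the same bootstrap trees will help show where information finally runs out.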